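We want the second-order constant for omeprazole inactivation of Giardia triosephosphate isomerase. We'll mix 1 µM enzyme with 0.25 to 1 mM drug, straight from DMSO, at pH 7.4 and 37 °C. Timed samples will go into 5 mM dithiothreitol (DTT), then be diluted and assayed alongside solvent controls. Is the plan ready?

Drug depletion by the enzyme won't bend your curves, given at least a 250-fold excess. You are using a drug without its customary activation, which can change the bond it makes and upset any plan that relies on breaking that bond. Indeed, unacidified omeprazole leaves this enzyme with cysteine adducts, probably thioethers, from which DTT recovers neither activity nor thiols.

But a forward rate constant requires no recovery. You need DTT only to stop the reaction where it stands, and under these conditions it does. Each sample will report the activity remaining when you withdrew it.

Go ahead as written. Fit each time course to A(t) = A₀exp(−kt) and take the slope of k against drug concentration. Expect something near 0.8 M⁻¹s⁻¹, or a 15-minute half-life at your highest dose.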